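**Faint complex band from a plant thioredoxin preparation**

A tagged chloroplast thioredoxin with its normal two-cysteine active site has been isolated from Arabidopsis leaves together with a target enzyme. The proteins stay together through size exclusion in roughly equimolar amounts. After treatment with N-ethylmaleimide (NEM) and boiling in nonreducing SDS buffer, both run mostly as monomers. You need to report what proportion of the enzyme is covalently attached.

Report the gel value as a minimum, and compare it with a complex whose resolving cysteine, the second in the active site, has been changed to alanine.

**Likely cause:** If that cysteine is buried, it can escape NEM and then cleave the intermolecular disulfide as the proteins unfold. Most of the linkage may vanish. Extra NEM or time need not help, so a steady reading is no reassurance.

**Remedy:** Confirm the molar ratio on a reducing gel. Give both complexes 20 mM NEM for 10 minutes at room temperature, add nonreducing SDS buffer, and heat at 95°C for 5 minutes. With equal loads, calculate the linked fraction of the enzyme as 1 − (nonreduced monomer intensity ÷ reduced monomer intensity). A much stronger adduct at the same position in the mutant implicates the resolving cysteine. Give the ratio and both fractions, because the mutation can also stabilize a fleeting bond.

**Limits:** The evidence comes from protein disulfide isomerase complexes, where burial is only inferred. Let the mutant test whether your thioredoxin behaves similarly.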